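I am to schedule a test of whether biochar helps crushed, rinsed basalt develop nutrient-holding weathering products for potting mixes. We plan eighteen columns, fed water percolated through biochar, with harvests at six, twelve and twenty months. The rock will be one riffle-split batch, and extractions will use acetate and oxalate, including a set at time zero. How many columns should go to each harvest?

Most people would worry about uneven starting rock, but riffle splitting one batch takes care of that.

What bothers me is referring every harvest to one freshly processed sample. A reference with extra signal swallows real gains. Non-infectious virus particles stripped of their target protein can stick to bacteria unusually well, probably through sugars, making specific capture look small. My time-zero rock probably has reactive broken surfaces that leaching will remove, so biochar could look useless or harmful.

Fresh basalt, even rinsed, can out-yield twenty-month-old material in both extractions. Subtracting it can give negative numbers and does not measure secondary phases. Each harvest therefore gets three biochar-water columns and three plain-water columns, leached equally. I will report acetate-extractable and oxalate-extractable pools, and compare treatments within each date.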